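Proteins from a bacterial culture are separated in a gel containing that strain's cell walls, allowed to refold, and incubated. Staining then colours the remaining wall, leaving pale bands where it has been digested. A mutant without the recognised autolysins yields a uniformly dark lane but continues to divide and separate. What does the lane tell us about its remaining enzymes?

Paleness requires fragments to escape, and a fragment escapes only when all its attachments are severed. Fewer cross-links should therefore let limited cutting become visible. It follows that you should embed autoclaved cells of a less cross-linked mutant. Recognition also depends on wall composition, so keep the same strain background. Wall polymers may either assist or obstruct an enzyme, so cast unstripped and acid-stripped cells separately. This mechanism is likely rather than proven, so compare with parental cells prepared identically. A dark lane alone never establishes absence.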